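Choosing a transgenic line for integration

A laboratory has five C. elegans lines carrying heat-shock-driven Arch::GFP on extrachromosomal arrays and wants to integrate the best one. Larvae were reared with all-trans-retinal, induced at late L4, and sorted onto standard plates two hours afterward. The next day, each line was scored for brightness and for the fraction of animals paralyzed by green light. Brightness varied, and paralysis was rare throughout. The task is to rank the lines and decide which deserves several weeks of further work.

These scores cannot rank the lines, because the feeding schedule would make even an excellent line fail. Arch works only with retinal bound. Once worms leave supplemented food, their free retinal apparently becomes inadequate in about 6 hours, but Arch activity takes about 12 hours to develop fully. Sorting at two hours therefore left most of the protein without its cofactor. Ranking by brightness is no substitute, since unloaded Arch::GFP is about as bright as the working form.

Obtain a valid ranking as follows.

1. Prepare plates with bacteria containing 500 µM all-trans-retinal.
2. If the scored animals are still about a day past induction, feed them on these plates for at least 3 hours and retest. Existing Arch loads within that time, so a restored response points to missing cofactor.
3. For the ranking itself, heat shock fresh late L4 larvae of every line at 37°C for 30 minutes.
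4. Let them recover at 20°C in the dark on retinal, and use retinal plates for any sorting. This is the step that determines whether the comparison means anything. Include a group from each line that never receives retinal.
5. Score all lines at the same interval, between 12 and 24 hours after induction. If standard plates are required, move the animals at 24 hours, because loaded Arch remains usable for at least a further day.
6. Calculate the intensity of the 550 nm light as power divided by illuminated area. Test a series from about 2 to 16 mW/mm². In a working line, expect half the animals to stop at roughly 2–5 mW/mm² and nearly all at 11–16 mW/mm².
7. Favor the line that stops most consistently at low intensity while its retinal-free controls keep moving.

These timings rest on little evidence, and arrays are mosaic, so confirm the choice with an independent induction before integrating.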